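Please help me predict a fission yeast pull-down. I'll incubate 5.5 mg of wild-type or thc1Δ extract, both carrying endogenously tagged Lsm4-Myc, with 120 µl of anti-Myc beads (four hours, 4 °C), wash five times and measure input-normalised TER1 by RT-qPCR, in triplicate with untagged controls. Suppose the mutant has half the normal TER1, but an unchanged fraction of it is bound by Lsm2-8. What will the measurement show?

Input-normalised TER1 recovery should be about the same in both strains, giving a mutant to wild-type ratio near 1, with both well above the untagged controls.

Dividing by each strain's own input cancels the difference in abundance. For illustration, if wild-type extract holds 100 units of TER1 and you recover 10, the mutant holds 50 and you recover 5. Both give 10% of input. The halving will appear in the raw values, with the mutant's input and immunoprecipitate each coming up roughly one cycle later, while the gap between them stays the same.

Could limiting beads distort this? Lsm4 is also part of Lsm1-7 and the U6 snRNP, so TER1 complexes make up only a tiny share of what the antibody captures. Halving them barely changes the load on the beads, and with similar Lsm4-Myc levels, the same proportion should be captured from each extract.

Report the percentage recovered alongside input TER1 relative to a reference transcript. Together they will show less TER1 in thc1Δ, with normal fractional Lsm2-8 binding.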